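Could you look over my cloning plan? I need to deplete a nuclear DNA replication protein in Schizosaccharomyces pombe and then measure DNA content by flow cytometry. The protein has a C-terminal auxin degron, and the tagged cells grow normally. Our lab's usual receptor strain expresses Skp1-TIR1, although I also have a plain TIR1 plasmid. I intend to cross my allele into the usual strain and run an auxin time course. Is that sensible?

Yes, go ahead with the cross. The fusion calls for second thoughts in Saccharomyces cerevisiae, where it can slow depletion relative to plain TIR1 while better preserving the uninduced protein. Your cells are fission yeast, in which fusing Skp1 to TIR1 is an established way to improve depletion. The budding yeast ranking gives you no reason to change receptors.

1. Confirm that the progeny carry both the tagged allele and the receptor.
2. Compare their growth, protein abundance and DNA profile without auxin against the tagged parent. Include untagged cells when checking growth and DNA content, since normal colonies alone do not prove that a tag is harmless.
3. Split an early log culture, giving one half your lab's usual auxin dose and the other half solvent. Treat the receptor-free parent with auxin as well.
4. Take matched samples for immunoblotting and flow cytometry at the start and at intervals over several hours.

Use the blot to establish when the protein disappears, and interpret the DNA profiles against that time.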